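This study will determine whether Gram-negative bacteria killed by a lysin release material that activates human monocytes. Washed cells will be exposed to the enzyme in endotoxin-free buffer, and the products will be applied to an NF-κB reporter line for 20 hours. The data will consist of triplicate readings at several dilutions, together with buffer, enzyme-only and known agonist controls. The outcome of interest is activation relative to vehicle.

The primary analysis will use unfiltered samples. Routine 0.22 µm sterilization can eliminate the response, possibly by retaining aggregates of lysin and bacterial components. Matched filtrates will therefore serve only as comparators. Because this effect is documented for just one enzyme and strain, its size will be estimated here.

A fraction will be eligible if 100 µL, plated with residual lysin neutralized, yields no colonies after overnight or longer incubation at 37°C (detection limit about 10 CFU/mL). Failed preparations will be remade with stronger treatment or fewer bacteria.

Fold activation will be defined as sample signal over vehicle signal. With U and F denoting unfiltered and filtered folds, the proportion lost will be (U − F)/(U − 1), calculated only for readings in the linear range with U clearly above 1. Whole lysate and supernatant will be compared likewise. Wherever processing reduces activity, conclusions will rest on the less processed fraction.

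Monocyte viability will accompany each result, since toxicity also depresses signal. Any result available only from filtrate will be labeled a possible underestimate.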